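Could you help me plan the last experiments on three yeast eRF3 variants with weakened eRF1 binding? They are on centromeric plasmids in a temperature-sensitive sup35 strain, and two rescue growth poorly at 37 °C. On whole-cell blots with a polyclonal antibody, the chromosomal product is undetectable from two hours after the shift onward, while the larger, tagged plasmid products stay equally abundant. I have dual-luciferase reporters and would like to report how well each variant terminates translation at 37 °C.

Your present strain will do the job. A temperature-sensitive host can mislead when its inactivated protein stays in the cell. That protein may keep the partner away from a weak binder or, if it assembles with itself, prop up a defective variant. Labs differ on these effects, so each system needs checking, and your blot supplies that check. The chromosomal product disappears after the shift, leaving nothing to hold eRF1 or join an assembly. Proceed with ordinary complementation.

1. Take several independent transformants of each variant, along with wild-type and empty-vector controls in the same backbone.
2. Grow them at permissive temperature, match their densities, and spot serial dilutions at that temperature and at 37 °C. Wild type should rescue at 37 °C, and empty vector should fail.
3. Introduce the stop-codon and sense-codon reporters separately into each strain.
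4. Shift all cultures together. Allow the two hours for clearance, then a further fixed period so that newly made luciferase dominates the signal. Save a sample at harvest for your routine expression blot.
5. Read both luciferases within their linear ranges and subtract background. Calculate percent read-through as 100 × (firefly/Renilla for the stop codon)/(firefly/Renilla for the sense codon).
6. Compare each variant with plasmid-borne wild type from the same run, and show the spread among transformants.

If a variant gives poorer growth and higher read-through at equal abundance, report that it has a termination defect at 37 °C. Keep the temperature in that statement, because the variant might do better in cooler cells. You do not need to build another host to support this conclusion.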